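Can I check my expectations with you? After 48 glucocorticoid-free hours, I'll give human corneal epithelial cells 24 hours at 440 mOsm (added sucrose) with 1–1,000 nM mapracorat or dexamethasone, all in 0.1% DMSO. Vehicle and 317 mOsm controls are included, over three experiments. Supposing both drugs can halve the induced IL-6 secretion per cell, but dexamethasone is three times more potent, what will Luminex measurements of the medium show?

You should see IL-6 rise in the 440 mOsm vehicle wells relative to 317 mOsm, then fall with increasing concentrations of either drug. Both curves should level off with about half of the induced secretion removed, and dexamethasone's curve should sit about threefold, or half a log unit, to the left.

Luminex measures what has accumulated in the medium, which is secretion per cell multiplied by the number of cells, so I do wonder whether cell loss could pass for suppression. To mimic your effect, though, the drugs would have to remove a large share of the cells beyond any lost in the hyperosmolar vehicle wells. A day at 440 mOsm is a stress these cells generally tolerate, and any modest loss from it is shared by the wells you are comparing, as is the 0.1% DMSO. Glucocorticoid receptor agonists at 1 µM or less are unlikely to kill many corneal epithelial cells in 24 hours, or to change their number much by slowing growth. The concentrations in the medium should therefore track secretion per cell well.

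For illustration, if the isotonic control gave 100 pg/mL and hyperosmolar vehicle gave 500, both drugs would bring the reading down towards 300. If dexamethasone reached its half-maximal effect at 3 nM, giving about 400 pg/mL, mapracorat would get there at about 9 nM. The gap would be clearest at the low and middle concentrations, and the two should look much alike at 1,000 nM, where both are near their plateau.

I'd express each experiment as a percentage of its own induced response and fit the curves against log concentration. The suppression by both drugs should be clear, while the potency ratio will be less precise, because a threefold shift is modest for three experiments.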